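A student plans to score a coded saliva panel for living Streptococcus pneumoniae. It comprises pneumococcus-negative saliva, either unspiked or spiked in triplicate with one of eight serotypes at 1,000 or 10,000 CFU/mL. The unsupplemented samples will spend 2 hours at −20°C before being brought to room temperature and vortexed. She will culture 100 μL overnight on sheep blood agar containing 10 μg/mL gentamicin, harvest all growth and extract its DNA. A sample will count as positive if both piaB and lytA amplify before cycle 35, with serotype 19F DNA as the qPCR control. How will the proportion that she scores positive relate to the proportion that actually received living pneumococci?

The step I'd consider first is freezing without cryoprotectant, which could kill some pneumococci. Her 100 μL aliquots start with about 100 or 1,000 CFU, so even a 90% loss leaves roughly ten at the lower dose. Misses would become common only with losses approaching 99%, which is unlikely after one two-hour freeze in protein-rich saliva. Pneumococci are relatively resistant to gentamicin, which suppresses much of the competing flora, and overnight growth should take even a few survivors well past her detection threshold.

Could DNA from dead cells give positives instead? Without growth, only roughly hundreds to thousands of genomes reach the plate, and just a small fraction would pass through harvesting and extraction into each reaction. That would give a borderline signal at most, whereas growth should give a strong one. Requiring both piaB and lytA also makes false positives from oral streptococci unlikely.

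I'd expect the proportion she scores positive to match the proportion that received living pneumococci closely, with essentially all spiked samples positive at both doses across the serotypes, and the unspiked samples negative. Freezing may delay amplification a little, and any occasional miss would most likely be at 1,000 CFU/mL.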